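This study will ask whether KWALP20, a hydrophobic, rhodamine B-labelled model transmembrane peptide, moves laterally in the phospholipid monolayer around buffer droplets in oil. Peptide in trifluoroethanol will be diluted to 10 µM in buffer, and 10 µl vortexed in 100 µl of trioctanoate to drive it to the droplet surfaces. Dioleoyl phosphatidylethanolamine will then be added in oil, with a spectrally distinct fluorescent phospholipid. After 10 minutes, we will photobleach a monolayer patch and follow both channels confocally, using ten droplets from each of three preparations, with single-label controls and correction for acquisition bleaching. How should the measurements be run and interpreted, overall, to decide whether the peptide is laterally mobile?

If I imagine this study wrongly reporting a mobile peptide, the suspect step is equating recovery with lateral movement. Unbleached peptide arriving from the droplet interior or the oil could refill the patch, and neither single-label controls nor bleaching correction would reveal it.

To matter, that would require either bound peptide leaving within the recovery time or a substantial free pool still adsorbing. A droplet of 10 µm radius at 10 µM holds roughly one peptide per 50 nm² of surface, so the interface has room for essentially all of it. Diffusion across that droplet takes about a second, leaving ample time for adsorption. A hydrophobic helix with charged lysine ends should also be reluctant to leave for either water or oil. Lateral diffusion at a rough 1 to 10 µm²/s would refill a small patch within seconds, so I expect exchange to contribute little.

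I could also be fooled by a droplet rolling or drifting, which would carry the patch out of view. That would shift both channels together without broadening the patch, so it should be easy to recognise in settled droplets.

I would therefore go ahead, imaging stationary droplets with bright rims and dim interiors. I would record a prebleach baseline, bleach a patch much smaller than the droplet, and follow both channels to a plateau, normalising for background and total fluorescence lost. Half-times and mobile fractions should be compared across the three preparations. Filling from the edges, with recovery time rising roughly fourfold when patch width doubles, would confirm diffusion, whereas exchange would refill uniformly at a size-independent rate. Substantial peptide recovery alongside lipid recovery, the result I expect, means the peptide is laterally mobile. Lipid recovery alone means it is immobile on that timescale, while recovery of neither leaves the monolayer's fluidity in question.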